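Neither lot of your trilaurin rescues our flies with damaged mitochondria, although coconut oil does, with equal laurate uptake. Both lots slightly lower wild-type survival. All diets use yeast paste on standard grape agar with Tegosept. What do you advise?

My best bet is that Tegosept is masking the rescue, so try plates without it first. Equal uptake argues against poor delivery, and two matching lots make a bad batch unlikely, so I would hold off buying more or raising the dose. There are three explanations worth testing.

1. Trilaurin interacts with Tegosept (nipagin, or methylparaben). Parabens can impair mitochondrial respiration, and the wild-type deaths suggest trilaurin is itself a mild burden. Together they could cancel the benefit in your mutants, even though coconut oil works on the same agar. The mechanism is uncertain, as both Tegosept and laurate are antimicrobial and may also alter the yeast and gut microbes. Use fresh plates without it, changed daily, keeping any ethanol matched and noting microbial growth.

2. Pure trilaurin is toxic enough to cancel any benefit by itself. It melts at about 46 °C, so crystals may also affect the paste or gut. Try a quarter and half of your dose, dispersed warm in a liquid carrier such as high-oleic sunflower oil, with a carrier-only control.

3. Something else in coconut oil provides or supports the rescue. Laurate makes up only about half of its fatty acids. Try tricaprylin and tricaprin at their natural proportions, roughly 5 to 8% each, as well as myristate and oleate sources.

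For the next run, compare no supplement, coconut oil and trilaurin, each with and without Tegosept, keeping dose and delivery unchanged. Use both genotypes, with at least five plates of 25 first-instar larvae per condition and one batch of yeast. Judge rescue against unsupplemented mutants on the same agar, since removing Tegosept might help by itself. A clearly larger benefit without it indicates masking. If so, see how closely trilaurin matches coconut oil, and repeat with heat-killed yeast to see whether live yeast is involved.

If it still fails, try the lower doses, tricaprylin plus tricaprin, and all three triglycerides together on Tegosept-free plates. Rescue by the shorter fats identifies your active candidates, while rescue only by the full blend suggests laurate needs a partner. Rescue at a lower dose points to toxicity.

If only coconut oil works, compare virgin and refined oil, then test its purified triglycerides and unsaponifiable fraction separately and recombined. That will show whether you need the natural mixed triglycerides or a minor component.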